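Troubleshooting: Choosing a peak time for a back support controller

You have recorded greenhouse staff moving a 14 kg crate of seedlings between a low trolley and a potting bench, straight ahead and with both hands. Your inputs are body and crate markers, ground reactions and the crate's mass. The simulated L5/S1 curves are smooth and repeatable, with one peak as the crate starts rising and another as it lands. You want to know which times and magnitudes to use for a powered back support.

Do not program either peak yet. If each hand received F = −(m/2)(a − g), where m is crate mass, a its acceleration and g the gravity vector, the model carried the whole crate while the trolley or bench still held some of it. In the opening and closing quarters of handling, this tends to exaggerate peaks, by as much as 25% or so, and pull them towards pickup or placement. The error recurs on every lift, so repeatability proves little. Attaching a detailed crate model to the hands has the same weakness.

To diagnose the problem, mark pickup and placement on the crate's height trace, bearing in mind that a moving crate may still be partly supported. Split that interval into four equal parts and read off the early and late peaks separately.

Next, using the measured ground reactions, plot the vertical pelvis residual, which is the force the software invents to maintain balance. Its maximum should be less than 5% of peak net external force, and its root-mean-square (RMS) less than 5% of RMS net external force. Give priority to the maximum, because a good middle stretch dilutes the RMS. Spinal loads that coincide with spikes are suspect.

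To get values fit for a controller, record again with six-axis load cells in the handles, synchronised with the plates. Convert their forces, moments and application points to the laboratory frame using the crate markers. Apply these external loads over the full cycle and remove the crate's mass from the model.

Until then, describe both peaks as uncertain in magnitude and timing, and more likely high than low. Mid-phase values are firmer but cannot stand in for the maximum. Avoid subtracting a fixed percentage: support for that figure is thin and experience elsewhere is mixed, so compare measured and modelled results on your own task.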